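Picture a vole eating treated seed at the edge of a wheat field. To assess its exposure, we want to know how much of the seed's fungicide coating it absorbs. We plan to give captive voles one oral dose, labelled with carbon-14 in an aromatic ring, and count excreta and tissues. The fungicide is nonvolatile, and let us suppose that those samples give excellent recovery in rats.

Now, that plan leaves one exit unwatched. A compound that never evaporates can still be metabolized to a gas, and species differ in how much they make. With at least one nonvolatile, ring-labelled compound, laboratory mice breathe out a few percent of the dose as CO₂, roughly five to ten times what rats do. So the rat cannot speak for our vole, whose exhalation we must treat as unknown. Whatever it does exhale goes missing from our sum, and absorption comes out too low.

Start with a few voles, housed singly in glass metabolism chambers and dosed orally at the lowest planned level. Pull the air through two isopropanol traps for organic vapors, then two traps of 1 N sodium hydroxide for CO₂, all on wet ice. Keep collecting for the full study duration, and count triplicate aliquots by liquid scintillation.

Only near-complete recovery, together with trapped label that is negligible beside the absorbed dose, justifies removing the traps. Short of that, trap every vole and add its expired label to the amount absorbed.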